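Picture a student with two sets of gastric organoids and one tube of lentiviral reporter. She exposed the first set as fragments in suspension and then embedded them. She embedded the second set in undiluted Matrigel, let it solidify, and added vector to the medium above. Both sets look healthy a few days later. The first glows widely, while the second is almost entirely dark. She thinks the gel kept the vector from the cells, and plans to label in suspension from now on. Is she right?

Yes, she is. Before agreeing, though, you should always ask what the gel was made of. Expecting almost no delivery becomes a serious mistake when Matrigel has been mixed 1:1 with 0.5 wt% alginate microgels. In that material most organoids can be labeled after gelation, and reasoning from either ingredient alone gives you the wrong answer.

Now look at her dish. She used undiluted Matrigel, with no microgels at all. She is applying the known behavior of Matrigel to Matrigel itself, and near darkness is exactly what we expect. Her suspension sample tells us that the vector is active and that these cells can express the reporter. Poor access is the sensible explanation, and she has no reason to order new virus.

So she should carry on. She releases the organoids, washes away the matrix, incubates them with vector in suspension, and embeds them afterward. She keeps an unexposed sample to judge background. If she wants all the cells labeled, she selects before embedding and checks individual cells under the microscope.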